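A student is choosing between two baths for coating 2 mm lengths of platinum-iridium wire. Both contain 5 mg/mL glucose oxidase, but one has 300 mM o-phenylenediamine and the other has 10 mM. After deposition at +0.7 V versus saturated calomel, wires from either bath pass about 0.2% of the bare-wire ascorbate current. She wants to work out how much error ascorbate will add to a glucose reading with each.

Declaring the errors equal would ignore the glucose signal against which the leak is measured.

Ascorbate reacts directly at the metal, giving a current density P × B, where P is the fractional permeability and B is the bare-wire response. Enzyme loading appears in neither term.

Glucose is detected through peroxide made by the enzyme, so J = Jmax/(1 + KM/G) at concentration G. Well below KM, this becomes J ≈ (Jmax/KM) × G. Dividing gives

relative error ≈ P × B × KM/(Jmax × G).

With P fixed, the error varies inversely with the sensitivity, Jmax/KM. Jmax reflects active enzyme in the film, which cannot be inferred from the bath's enzyme-to-monomer ratio. Dilute monomer can lower Jmax sharply and raise KM, making the error around fifty times larger. By contrast, using 1 mg/mL enzyme with 300 mM monomer should leave it about unchanged.

She should therefore start at 300 mM and economize on enzyme. The monomer dependence is empirical and varies among laboratories, so she should calibrate several wires per bath toward saturation, fit both parameters, and choose the lower measured ascorbate-to-glucose current ratio.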